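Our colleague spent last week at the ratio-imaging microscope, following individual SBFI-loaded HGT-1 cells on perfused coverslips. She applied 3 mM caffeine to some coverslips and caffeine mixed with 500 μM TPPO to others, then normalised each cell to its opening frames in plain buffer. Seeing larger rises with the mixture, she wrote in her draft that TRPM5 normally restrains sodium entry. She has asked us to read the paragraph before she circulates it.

The conclusion does not follow. This much TPPO raises the HGT-1 sodium signal about as much as caffeine does, so a doubled response is expected, and imaging single cells cannot separate the two contributions. Silencing TRPM5 actually removes most of the caffeine response. She should image qPCR-verified knockdown cells beside mock and non-targeting controls, comparing each group's caffeine-to-vehicle ratio minus one. TPPO-only coverslips will show whether lower doses avoid the rise, which remains uncertain. Neither nicotine, which lowers resting sodium, nor the TRPM4 blocker 9-phenanthrol, which overlaps SBFI spectrally, offers a shortcut.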